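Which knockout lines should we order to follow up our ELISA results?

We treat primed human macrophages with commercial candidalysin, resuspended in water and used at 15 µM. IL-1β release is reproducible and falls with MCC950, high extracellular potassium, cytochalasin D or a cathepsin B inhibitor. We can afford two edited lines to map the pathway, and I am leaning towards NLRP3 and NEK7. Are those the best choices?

Best answer: Hold the order until you have repeated this with dissolved peptide. Candidalysin in water can consist largely of microparticles. These make it seem weaker, and macrophages that swallow them may activate NLRP3. Knockouts would faithfully confirm that artefact. Your phagocytosis and cathepsin inhibitors cannot decide the matter, since they can reduce responses to dissolved peptide too.

1. Open a dry vial and add neat DMSO, 302 µL per mg of net peptide, for 1 mM. This matters most. Warming, mixing or adding some DMSO to your existing stock is unlikely to fix it.
2. Prepare a DMSO series at 100 times the intended doses. Dilute each 1:50 into serum-free medium and add 50 µL to wells holding 50 µL. Include 1% DMSO controls and confirm tolerance.
3. Expose primed cells to 0.1–10 µM for three hours, reading IL-1β and LDH. Pick a dose on the upward slope, probably 1 µM or less. Higher doses can yield less cytokine, probably through cytotoxicity.
4. View old and new working dilutions at 200× alongside vehicle and a soluble peptide. You want no microparticles, although nanoparticles may remain.
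5. Spin 100 µL of each stock at 100 × g for five minutes. Take off the top 80 µL and restore the remainder to 100 µL with the same solvent. Assay equal volumes of both fractions and unspun stock. Activity that shifts to the bottom is associated with particles.
6. Test both preparations after one hour with 2 µM MCC950, using nigericin as the positive control.
7. Blot for mature 17-kDa IL-1β.

If MCC950 still works without microparticles, your choices are reasonable. If it blocks only the particulate preparation, reconsider them. Results differ among labs, and this warning rests on inhibitors in one cell line, so run the comparison yourself. Neither outcome excludes NLRP3 activation by naturally secreted peptide during infection.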